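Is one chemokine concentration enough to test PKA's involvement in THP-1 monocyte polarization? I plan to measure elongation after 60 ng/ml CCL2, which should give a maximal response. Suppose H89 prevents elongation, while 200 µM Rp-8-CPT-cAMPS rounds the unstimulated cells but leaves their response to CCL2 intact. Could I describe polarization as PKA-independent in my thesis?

The rounding at rest suggests that your antagonist is active. In CEM T cells it does the same, sparing deformation at high CXCL12 yet partly inhibiting it with three- to fourfold less. Whether THP-1 cells and CCL2 behave alike is unsettled, but start there. Keep 200 µM for 30 minutes and run drug and vehicle at 0, 15 and 60 ng/ml. Measure elongation from each treatment's own resting value, counting a smaller increase as inhibition only if vehicle cells still polarize clearly. Do that before writing "PKA-independent."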